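A neuron that responds weakly to a second pulse of concentrated sucrose seems not to have restocked its transmitter. Part of that shortfall, however, can be electrical. Sucrose can raise the resistance between cell and recording pipette, shrinking the measured current. Any experiment is open to such an error when the treatment also touches the means of measurement.

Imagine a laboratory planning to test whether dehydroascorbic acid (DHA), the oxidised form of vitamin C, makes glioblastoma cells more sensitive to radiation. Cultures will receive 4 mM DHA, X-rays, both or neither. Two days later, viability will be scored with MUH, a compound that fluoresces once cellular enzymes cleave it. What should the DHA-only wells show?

DHA corresponds to the sucrose, and the enzymes to the electrical connection through which everything is observed. The resemblance is one of logic, and cannot tell us the direction of error. That is a particular fact about glioblastoma cells: they can give almost normal MUH fluorescence after DHA, while the protein dye sulforhodamine B reveals up to 50% less material. The remaining cells may be more enzymatically active, though this is untested. The laboratory could thus describe DHA as harmless alone, and misjudge any synergy.

Although the two assays agree for ordinary vitamin C, an unchanged reading with DHA needs a second opinion. Immediately after measuring fluorescence, wash and fix the same wells in all four groups, and stain with 0.4% sulforhodamine B. Count cells in companion wells, and where both measures fall while MUH holds steady, use them to calculate DHA's contribution.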